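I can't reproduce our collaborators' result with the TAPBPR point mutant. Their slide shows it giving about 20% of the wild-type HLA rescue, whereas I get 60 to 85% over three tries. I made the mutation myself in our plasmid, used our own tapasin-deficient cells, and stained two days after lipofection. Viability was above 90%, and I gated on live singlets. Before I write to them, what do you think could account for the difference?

My best bets are expression level and construct design. Excess TAPBPR can mask a partial defect by saturating rescue, and your transient transfection may deliver far more than their system, especially if they use stable lines.

Compare membrane anchors too. With its native transmembrane domain and tail, a mutant that binds folded HLA poorly, such as TN6, can still rescue HLA-A\*02:01, probably by chaperoning nascent molecules. An HLA-G transmembrane domain lets TAPBPR reach the surface and exposes that defect, so you could both be right.

Titrate wild-type and mutant DNA over a 30-fold range, topping up with empty vector. Compare them at matched expression using a tag or cotransfected GFP. If the mutant falls behind at low doses, expression is probably your explanation.

Check the arithmetic too. With fourfold wild-type rescue, 60% becomes 47% after subtracting vector background. Your cells, HLA allele or antibody could also differ. Sequence your whole plasmid if you haven't.

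Then ask for their exact construct, including anchor and tail, cells, DNA dose, antibody and normalization. If nothing stands out, exchange plasmids and test both pairs side by side.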